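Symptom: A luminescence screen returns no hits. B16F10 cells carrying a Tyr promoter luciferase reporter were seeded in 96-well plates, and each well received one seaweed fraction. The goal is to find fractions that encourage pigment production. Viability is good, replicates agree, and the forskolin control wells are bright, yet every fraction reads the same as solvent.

Rescreen with a barely subthreshold dose of αMSH in the wells. Titrate around 0.2 nM and use the highest concentration that leaves the reporter at baseline. Compare fraction plus αMSH against that concentration alone, then repeat hits with and without hormone.

Reporter monocultures lack the keratinocyte signals found in skin, so fractions that amplify those signals may have nothing to act on. Forskolin stimulates the pathway directly and works regardless. Support for this approach is limited, so verify hits by measuring endogenous Tyr and melanin under the same conditions.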